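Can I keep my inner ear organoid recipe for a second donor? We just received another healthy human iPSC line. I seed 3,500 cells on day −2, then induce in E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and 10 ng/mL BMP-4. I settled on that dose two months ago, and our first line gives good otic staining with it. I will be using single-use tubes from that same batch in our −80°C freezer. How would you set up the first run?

The usual approach is to carry the working concentration over, and its flaw is that nanograms of BMP-4 do not measure activity. When the lot or supplier changes, the right dose can reportedly move as much as sixteenfold. People in that position need a full 0 to 20 ng/mL series to find the dose giving a day 3 outer epithelium near 36 µm.

You are drawing on the batch you already calibrated, and it is fresh and properly frozen. Healthy lines generally share a dose within one lot, so go ahead with 10 ng/mL. I would handle it like any first run with a new donor.

1. Prepare aggregates and medium exactly as before. Put the main batch at 10 ng/mL, with small neighboring groups at 5 and 20 for confirmation.
2. Photograph around ten aggregates from each condition on day 3, using phase contrast or brightfield. Be punctual, as about one line in two becomes too dense afterward.
3. Measure across the outer layer in three spots per aggregate, and work out aggregate means followed by condition means.
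4. Expect your usual dose to land nearest 36 µm. The standard deviation for good conditions is about 6 µm, so anything from 30 to 42 is reassuring, though that is no strict boundary. Higher doses should give thinner layers. Switch only if a neighbor fits better.
5. At about three weeks, look for vesicles expressing CDH1, TFAP2A, SOX10, SOX2 and SIX1. Reports from different labs are mixed, so this is your check that the thickness rule suits this donor.
6. From roughly day 65, look for hair cells with MYO7A. Any TTR-positive vesicles lacking SOX10 are ependymal, and plenty of non-otic tissue is normal.

Your stock has about four months left before it should be replaced. Save the broad titration for that new preparation.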